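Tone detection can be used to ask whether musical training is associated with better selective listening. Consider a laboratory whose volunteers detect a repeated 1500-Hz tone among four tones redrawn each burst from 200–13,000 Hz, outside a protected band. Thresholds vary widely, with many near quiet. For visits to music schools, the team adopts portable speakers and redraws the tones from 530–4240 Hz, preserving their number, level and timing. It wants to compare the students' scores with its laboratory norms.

The portable version needs its own norms. A density correction, 10 log10(old width / new width) with widths in octaves excluding the protected band, amounts to only a few decibels. Yet restricting sparse random tones to three octaves around the signal can raise thresholds by roughly 20 dB, because the signal no longer stands apart. Good listeners lose the most, while heavily masked listeners may change little. The individual differences that motivated the project can therefore shrink.

Begin by expressing all thresholds relative to quiet. Next, measure an energetic reference using the same tone count, level and timing, with tones within a third of an octave of the signal. Take this as the first estimate of the portable threshold, and set staircase starts and limits above it. Because the 20-dB estimate has limited support, interleave both ranges in the same volunteers on full-range speakers, adding a condition matched in tones per octave.

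If narrow-range scores bunch near the reference, restore the broad range for comparing listeners. Any spatial release must also be calculated within each range.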